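# Egyptian fruit bats fail to learn reliable perch landing in dim light but manage it there after training in the light

When you train Egyptian fruit bats to land on a fixed perch for tests in near darkness, it seems natural to use the test lighting from the first session. They are nocturnal, they echolocate, and constant lighting avoids a change of context. Yet naive bats started at about 0.76 lx fail to reach 80% landing success, even with roughly 100 trials of practice. Bats trained the same way at 28 lx reach that criterion.

Train in the light first. Work at 28 lx until each bat lands on at least 80% of trials for two consecutive days, then retrain to criterion at 0.76 lx with the perch in the same place. Bats with this background quickly regain criterion in dim light. Expect them to land on about four trials in five, with more repeated approaches than in the light. Allow roughly 90 further lit trials per bat before the switch, because success with a transfer straight after criterion isn't established.

Trained bats rely on their memory of the perch's position and often keep aiming their sonar at the old spot when it moves. In dim light, a shift of just 15 cm cuts landing success to about half of trials. One possible reason lit training works is that bats learn the layout by sight, which reaches farther than sonar, and then use that memory in dim light. The benefit could instead come from easier or longer practice at flying and landing, but starting in the light works either way.

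This holds for both sexes on a fixed-perch task in an echo-dampened flight room. Whether it extends to other species, rooms or light levels, including total darkness, isn't established, and neither is the value of longer or stepwise training in dim light. Starting under the test lighting is still right when you test in a lit room, or when learning in dim light is itself your question.

If your setup differs or your bats stall, start a few naive bats at the test level and a few in the light. Track up to about 100 trials each, then move those that pass in the light to the test level. For a bat that stalls there, first try more lit practice or gradual dimming, though neither is an established rescue. If both groups fail from the outset, examine the perch and reward. If dim-started bats do just as well, skip the lit stage. If only light-started bats qualify at the test level, train every bat in the light first.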